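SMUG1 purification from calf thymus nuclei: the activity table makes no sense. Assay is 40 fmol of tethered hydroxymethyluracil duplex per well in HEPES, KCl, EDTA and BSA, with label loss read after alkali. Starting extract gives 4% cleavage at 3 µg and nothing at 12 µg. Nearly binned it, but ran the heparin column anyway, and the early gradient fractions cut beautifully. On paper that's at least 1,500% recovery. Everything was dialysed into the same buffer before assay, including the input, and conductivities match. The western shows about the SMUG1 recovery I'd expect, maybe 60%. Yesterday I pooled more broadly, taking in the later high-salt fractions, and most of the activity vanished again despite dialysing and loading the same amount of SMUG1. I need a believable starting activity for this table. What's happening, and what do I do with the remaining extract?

Your starting activity is being masked, most likely by DNA-binding proteins covering the 40 fmol of substrate. Without competitor DNA, a few micrograms of crude extract can be enough. Heparin separated them into the high-salt fractions, and broad pooling put them back. Confirm by adding dialysed late fraction to an active early one: cleavage should fall unless competitor is included.

Save several input aliquots, then run the remaining extract and the broad pool over heparin, pooling narrowly by activity.

For the table, preincubate 3 and 12 µg of input with 0.03 to 3 µg of herring sperm DNA (1 µg/ml is a good starting point), poly(dI-dC) or undamaged duplex. Find the lowest dose where activity scales with protein and spiked early fraction is fully recovered. Check that it doesn't inhibit the early fraction alone, then reassay every stage that way.

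Failing that, divide the early pool's total activity by 0.6 and label it a western-based estimate (at least 25 times your apparent input), or report yields from the heparin step onwards.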